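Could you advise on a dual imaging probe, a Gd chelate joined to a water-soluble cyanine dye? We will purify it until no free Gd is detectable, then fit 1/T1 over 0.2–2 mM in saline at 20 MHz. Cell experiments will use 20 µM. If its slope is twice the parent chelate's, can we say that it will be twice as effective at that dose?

Free gadolinium would be most people's explanation for a high slope, but your purification deals with that.

My concern is that the line gives all concentrations the same relaxivity. When a model has no room for a real contribution, it adds that contribution to something else. In brain perfusion scans, for example, ignoring the signal from cerebrospinal fluid makes neighbouring grey matter seem better supplied with blood.

Your unmodelled contribution could come from dye molecules stacking. Short peptide chelates can double their r1 between 0.02 and 2 mM, probably because assemblies tumble slowly. I only suspect this for your dye, but you could end up crediting single molecules with a gain that disappears at your dose.

Run about eight concentrations from 0.02 to 2.5 mM, solubility permitting, with repeated blanks and dilute samples. Work out r1 separately for each as the rate above saline divided by Gd concentration. If the values are level, the slope stands. If they climb, publish the curve and base your claim on the 20 µM value.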